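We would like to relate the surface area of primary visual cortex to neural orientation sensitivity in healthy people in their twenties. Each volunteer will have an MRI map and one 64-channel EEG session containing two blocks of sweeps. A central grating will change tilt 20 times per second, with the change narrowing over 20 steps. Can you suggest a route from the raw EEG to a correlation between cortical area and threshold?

Your correlation depends on how repeatably you measure each person's threshold, because random error pulls a correlation toward zero. The choice to get right first is the EEG reference. With your stimulus and population, the conventional whole-head average yields lower z-scores and poorer within-session agreement than a small occipital cluster, so use the cluster from the beginning.

1. Repair bad channels, so that a faulty electrode cannot contaminate the reference.

2. At every sample, calculate R = (O1 + O2 + Oz + POz + Iz)/5 and subtract it from all channels. Leave Oz in R even though it carries the largest response. The result there is 0.8 times Oz measured against the other four, and that multiplier has no effect on z. Keep the five channels separate from now on, because their average is a flat line.

3. For each block and tilt step, average the one-second epochs as waveforms, then obtain the amplitude spectrum.

4. Find the mean and standard deviation of the twelve bins at 13–18 and 22–27 Hz. Subtract that mean from the 20 Hz amplitude and divide by that standard deviation to get z.

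5. Choose each volunteer's electrode by the highest mean z over the ten widest tilt changes.

6. Proceed from wide changes to narrow ones. The threshold is the last nonsignificant step with at least three of the four immediately earlier steps above 2.33. Record a failed estimate if none qualifies.

7. Plot the first block's thresholds against the second's. Expect some scatter, since orientation estimates remain imperfect even with this reference.

Describe the outcome as an EEG threshold. Such values indicate poorer sensitivity than behavioral thresholds for static gratings and track them poorly. Finally, average each volunteer's two log thresholds, correlate those averages with cortical area, and report the between-block agreement alongside the coefficient.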